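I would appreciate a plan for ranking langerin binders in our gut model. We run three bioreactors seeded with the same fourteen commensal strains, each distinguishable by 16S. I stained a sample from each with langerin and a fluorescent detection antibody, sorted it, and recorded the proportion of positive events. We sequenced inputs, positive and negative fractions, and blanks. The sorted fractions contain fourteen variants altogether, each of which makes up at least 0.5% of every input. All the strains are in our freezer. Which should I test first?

Sorting can lift a rare organism above the sequencing detection limit, so a real binder may appear in positive fractions while having no reads in the input. When that happens across replicates, an input filter discards it, and it needs a separate, unscored route to testing. In your reactors, however, every sorted variant makes up at least 0.5% of every input. The filter loses nothing, so an ordinary enrichment ranking is the right analysis.

1. Keep all fourteen variants. They comfortably meet the usual requirement of detection in every input and abundance above 0.1% in at least two. Look over the blanks for carryover as you normally would.

2. Estimate each strain's binding probability in each reactor as f × p / u. Here f is the proportion of events that were langerin-positive, p is the strain's relative abundance in the positive fraction, and u is its relative abundance in the input.

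3. Average the three estimates and rank the strains. Plot the scores against input abundance to check that the ranking does not simply track how common each strain was.

4. Grow the highest-ranked strains from your stocks, in conditions as close to those of the reactors as you can manage. Treat members of the same genus separately, because their surfaces can differ.

5. Measure binding by flow cytometry at the langerin concentration used for sorting and across a titration. Include unstained cells and cells given only the detection antibody.

6. Repeat the staining with 20 µg/mL mannan and, in a separate tube, 10 mM EGTA. Call a strain a specific binder only if both reduce the signal. Staining that cannot be blocked is nonspecific.

Report each score alongside its culture result. If a highly ranked strain fails to stain when grown alone, record the result as inconclusive, since growth conditions can change surface glycans.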